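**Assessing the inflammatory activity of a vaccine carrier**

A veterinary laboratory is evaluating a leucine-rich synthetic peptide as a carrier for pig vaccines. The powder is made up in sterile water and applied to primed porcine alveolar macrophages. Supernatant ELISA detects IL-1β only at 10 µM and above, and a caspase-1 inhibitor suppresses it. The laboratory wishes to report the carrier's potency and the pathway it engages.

Both conclusions depend on whether the carrier dissolved. Hydrophobic peptides can persist in water as micrometre-sized particles, which withhold peptide from solution and can activate NLRP3 and caspase-1 when engulfed. Heating, mixing or adding a little DMSO afterwards may not disperse them.

Begin again with dry powder, dissolving it at 1 mM in neat DMSO. The volume in µL is 1,000,000 × net peptide mass in mg ÷ molecular weight. Prepare a DMSO series at 100 times the final doses, dilute each 1:50 in serum-free medium, and add 50 µL to wells holding 50 µL. Match controls at 1% DMSO and confirm tolerance.

Pilot 0.1–10 µM for three hours, measuring IL-1β and LDH. Select a dose on the rising limb, since cytotoxicity can depress IL-1β.

Inspect working dilutions at 200× beside vehicle and a soluble peptide. Then compare both preparations after one hour with 2 µM MCC950, including nigericin as a positive control. Inhibition confined to the particulate preparation suggests an artefact.

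The supporting evidence is narrow and varies between laboratories, so verify it in porcine cells.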